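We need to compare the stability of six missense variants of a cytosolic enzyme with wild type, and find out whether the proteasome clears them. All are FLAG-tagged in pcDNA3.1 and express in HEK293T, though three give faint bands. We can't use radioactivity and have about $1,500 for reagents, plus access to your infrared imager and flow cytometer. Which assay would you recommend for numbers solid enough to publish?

I'd use a cycloheximide chase with and without MG132, read by quantitative anti-FLAG western on the infrared imager. It uses your existing constructs and should fit your budget.

Transfect one batch of cells per construct and split it into 12-well plates so every time point starts equal. At 24 to 36 hours after transfection, add 100 µg/mL cycloheximide and harvest at 0, 1, 2, 4 and 8 hours. Include an 8 hour well with 10 µM MG132, and confirm any rescue with 100 nM bortezomib. Pilot wild type and one faint variant first to adjust the timing.

Lyse in SDS buffer so that aggregation isn't mistaken for degradation. For faint variants, load more lysate within the linear range rather than pretreating with MG132. Normalize to total protein stain and time zero, fit an exponential decay to each of three or four independent experiments, and compare rate constants. If wild type barely falls, report its half-life as over 8 hours, since long chases become toxic.

If the faint variants can't be quantified, reclone into a GFP fusion reporter with IRES-mCherry and measure the green to red ratio by flow, with and without inhibitor. This is sensitive and corrects for transfection, but it reports abundance rather than half-life, and GFP can alter stability.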